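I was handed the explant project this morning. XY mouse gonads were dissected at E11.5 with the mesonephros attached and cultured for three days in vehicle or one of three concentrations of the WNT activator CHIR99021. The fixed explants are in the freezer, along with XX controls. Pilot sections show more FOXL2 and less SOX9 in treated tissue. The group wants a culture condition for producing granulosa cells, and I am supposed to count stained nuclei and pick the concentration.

What else could be making FOXL2? In XY Znrf3 mutants, where WNT is also high, supporting-like cells expand and turn on ovarian genes. That evidence comes from one mutant and may not carry over to culture, but if it does, I could pick the dose that best produces the wrong cell.

Could I mask the interstitium and rete? That would not be enough, since these cells seem to spread into the poles. I need their marker, PAX8, alongside FOXL2, SOX9 and NR5A1. Those with the most Foxl2 have the least Pax8, so I must count anything above negative-control background, however faint it looks beside the mesonephric tubules.

For each explant I'll tally the poles, centre and mesonephric edge separately. My candidate percentage will be 100 × FOXL2-positive cells lacking both SOX9 and PAX8 / gonadal somatic cells. I'll list FOXL2/PAX8 cells separately and recalculate ignoring PAX8, to see whether the ranking of doses changes.

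Even that ranking is tentative. The panel is unvalidated, and no known marker cleanly divides these populations. Before we claim a granulosa yield, I'll request single-cell RNA sequencing of fresh individual explants with matched XX and XY controls, counting granulosa cells, supporting-like cells and precursors separately.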